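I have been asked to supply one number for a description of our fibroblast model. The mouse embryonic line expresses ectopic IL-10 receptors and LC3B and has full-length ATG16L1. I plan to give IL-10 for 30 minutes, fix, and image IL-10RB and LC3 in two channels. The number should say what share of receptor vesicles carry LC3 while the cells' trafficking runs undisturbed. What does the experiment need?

I expect a small number, because internalised IL-10RB barely overlaps with LC3 in these cells after IL-10 alone. That would be an obstacle if I were comparing ATG16L1 genotypes. I would have almost nothing to compare, so I would pretreat all the lines with bafilomycin A1, which makes the overlap substantial when ATG16L1 is full-length.

My job, though, is to describe undisturbed trafficking. The drug might prolong real encounters, or it might trap the two proteins together in stalled compartments. In either case it would change the very quantity I have been asked for. A low value is a perfectly good answer to this question.

So the original plan stands. For every cell I will record the total number of receptor vesicles and the fraction positive for LC3. I will also displace one channel and rescore, since coincidence could account for much of a small value. I will stimulate with IL-10 only and hand over the measured fraction, however low, with the vesicle count and chance estimate next to it.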